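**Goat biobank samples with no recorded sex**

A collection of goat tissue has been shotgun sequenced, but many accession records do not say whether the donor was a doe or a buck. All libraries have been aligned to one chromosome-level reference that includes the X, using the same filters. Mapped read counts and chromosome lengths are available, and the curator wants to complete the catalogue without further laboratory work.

Measured X coverage depends on the reference assembly as well as on copy number, and it can run low in both sexes. Sheep aligned to Oar_v4.0, for example, can show X-to-autosome ratios of roughly three quarters in females and 0.4 in males. Human cutoffs (above 0.80 and below 0.60) then miss typical females at any depth. Goats need their own calibration.

1. Compute reads per base for every chromosome and divide X by each of the 29 autosomes. Take the mean as Rx and SD/√29 as SE.
2. Plot the whole collection. If only one mode appears, add known-sex controls before continuing.
3. Locate the two modes by k-means with k = 2. The upper one is XX and should be about twice the lower.
4. Choose two cutoffs within the gap. Conventional values suffice if the modes are near 1.0 and 0.5.
5. Record a doe when Rx − 1.96 × SE clears the upper cutoff, and a buck when Rx + 1.96 × SE falls below the lower. Leave others unassigned.
6. Verify against documented donors. A compact unassigned group with almost no does points to misplaced cutoffs.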